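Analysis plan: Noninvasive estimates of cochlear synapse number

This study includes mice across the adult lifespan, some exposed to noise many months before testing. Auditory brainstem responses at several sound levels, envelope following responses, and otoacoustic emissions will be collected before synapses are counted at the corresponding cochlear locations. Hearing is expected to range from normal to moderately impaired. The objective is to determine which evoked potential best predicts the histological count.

The primary brainstem predictor will be wave 1 amplitude at 60 dB SPL, averaged sufficiently to resolve it in impaired ears. For diffuse loss, it is expected to outperform both growth slopes and the 80 dB amplitude, and to approximately equal the best envelope following response. Representing the brainstem response by 80 dB alone could therefore give its competitor a misleading lead. We will regress counts on each predictor separately and compare root-mean-square errors, cross-validated by animal. Because the best level is not established across strains, 70 and 80 dB will be evaluated secondarily.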